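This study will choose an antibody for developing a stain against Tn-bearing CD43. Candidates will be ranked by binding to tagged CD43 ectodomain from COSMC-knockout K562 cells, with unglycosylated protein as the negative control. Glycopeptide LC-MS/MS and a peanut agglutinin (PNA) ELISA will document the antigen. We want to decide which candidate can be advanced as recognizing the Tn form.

Antigen composition will be settled before ranking, because an antibody could bind a minor glycoform. COSMC loss does not guarantee pure Tn. MUC1 secreted by core 3-engineered HEK293 cells lacking COSMC shows minor MS signals assigned as core 1, which PNA ELISA appears not to register. That is not established for CD43 or K562 cells, and outcomes vary by lab, so our antigen gets its own test.

1. We will express the construct in both COSMC and C1GALT1 knockouts, without core 3 engineering, then purify by tag, desialylate, digest and analyze them together.
2. Most importantly, we will permit Hex1HexNAc1 (365.1322 Da) in addition to HexNAc (203.0794 Da) as variable serine and threonine modifications. A Tn-only search would endorse the antigen whether or not it contained core 1.
3. We will count Hex1HexNAc1 as residual core 1 when electron-transfer spectra assign it to one residue and it exceeds the C1GALT1-knockout background.

Our claim requires antigen without core 1, and removing the synthase C1GALT1 is a workable way to obtain it. We will verify that product by MS and advance the antibody that best distinguishes it from unglycosylated CD43.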